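Pooling peptides in one well is meant to detect many serum antibodies at once. I read that with the total coating fixed, each addition takes room from the rest, and weak responses can vanish, probably because antibodies can no longer grip two matching neighbours.

Then I read about Cas12a, an enzyme that searches DNA for a target. Unrelated DNA slows the search, probably by holding the enzyme at near matches. The mechanisms differ, but in each an unchanged total conceals a shrinking useful share.

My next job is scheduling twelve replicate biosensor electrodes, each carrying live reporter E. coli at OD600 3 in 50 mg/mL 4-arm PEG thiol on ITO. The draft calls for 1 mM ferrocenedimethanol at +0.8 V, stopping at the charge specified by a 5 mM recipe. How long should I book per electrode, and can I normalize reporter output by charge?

Both questions treat a total as though it all went to one use, and any competitor would spoil that accounting. Charge is my total, like the coating or the enzyme dose. The bacteria probably take a share by reducing oxidized mediator, which recycles without crosslinking. I could end up with twelve nearly bare electrodes and blame a weak reporter.

I can't count on a longer booking to fix it. With these cells, runs below about 2 mM add charge but little gel, at least over two minutes, so equal charge doesn't mean equal gel. I'll schedule 60 s depositions at 5 mM, expecting about 60 µm. I'll also fix the delay after loading, since settling changes how many cells are caught, and normalize output to cell counts from confocal stacks of the rinsed gels.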